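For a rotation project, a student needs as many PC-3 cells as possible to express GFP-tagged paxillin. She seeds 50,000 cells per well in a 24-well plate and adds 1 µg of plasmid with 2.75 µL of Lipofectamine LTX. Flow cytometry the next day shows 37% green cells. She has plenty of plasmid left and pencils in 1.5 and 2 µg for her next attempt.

**1. Which way should her DNA dose move, and why?**

It should move sharply down. PC-3 cells take up plasmid readily, and the surplus probably triggers DNA sensors whose downstream defences suppress expression. A tenth of the usual dose can turn a minority of positive cells into a clear majority. Testing only higher doses would miss this.

**2. What should go into her next plate?**

She should run three wells each of 1, 0.5, 0.25, 0.1 and 0.05 µg. Every well keeps the full 2.75 µL of lipid, however odd the ratio looks. None gets empty vector, which is also foreign DNA and might undo the improvement. After checking positive fraction, intensity and live cell number at 24 and 48 hours, she picks the smallest dose on the plateau, probably near 0.1 µg.

**3. Would an improvement prove that DNA sensing was responsible?**

No, because the altered ratio could itself improve the complexes. Measuring IFNL1 by RT-qPCR across doses, against lipid alone, would show whether the response eases. The evidence covers only one reporter and reagent, so her fusion needs its own test.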